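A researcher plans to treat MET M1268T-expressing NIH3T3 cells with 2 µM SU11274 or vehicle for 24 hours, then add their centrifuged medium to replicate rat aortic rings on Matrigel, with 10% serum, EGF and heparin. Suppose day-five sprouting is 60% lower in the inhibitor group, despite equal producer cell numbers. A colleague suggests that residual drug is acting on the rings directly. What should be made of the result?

I start by following the drug. It spends a day with the producer cells, where some binds to cells, plastic and protein, and the rest stays in solution through centrifugation. The rings could therefore meet something approaching 2 µM, less any dilution, from their first minutes in this medium. The colleague is right that exposure is likely.

What does an endothelial cell in the ring then experience? It has just been wounded by cutting, sits on Matrigel, and receives serum, EGF and heparin, along with VEGF and FGF from the tissue and its surroundings. It does carry MET, and fibroblast medium can contain HGF, so some direct inhibition is plausible. To explain the whole result, though, roughly 60% of sprouting would have to depend on MET despite all those other signals, or the drug would have to block other kinases substantially. SU11274 is fairly selective, 2 µM is around its usual working range in cells, and serum binding lowers the free concentration. I would expect a smaller direct effect than that.

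The producer cells are in a different position. Their mutant MET is constitutively active and sensitive to this drug, so a day of inhibition should reduce MET-driven output of factors such as VEGF. Equal cell numbers remove the simple explanation that fewer cells conditioned the medium. Once collected, that medium carries the difference to the rings regardless of what the producers do afterwards.

My likeliest reading is that MET inhibition made the cells' secretions less angiogenic, with carryover a possible minor contributor. Before assigning the full 60% to secretion, I would add SU11274 to vehicle-conditioned medium after collection, matching the carried-over dose. I expect those rings to sprout nearly as well as controls, and any shortfall would measure the direct effect.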